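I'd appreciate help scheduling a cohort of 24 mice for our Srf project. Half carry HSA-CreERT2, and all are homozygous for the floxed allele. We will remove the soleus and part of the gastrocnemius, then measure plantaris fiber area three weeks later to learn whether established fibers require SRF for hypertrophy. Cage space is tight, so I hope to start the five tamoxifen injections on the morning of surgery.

Move those injections to days −18 through −14, with none after surgery. Your schedule supplies tamoxifen just as activated satellite cells begin differentiating and expressing the driver. They would probably lose Srf before fusing, and their failure could masquerade as a fiber defect.

Establish knockout in unoperated muscle, then let fusion proceed and quantify returning Srf RNA within fibers by in situ hybridization. Extensive recovery leaves a negative result unresolved. Because the evidence is limited and laboratories report differing outcomes, also assay recombination in sorted myogenic cells, differentiating ones included, around day 5.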